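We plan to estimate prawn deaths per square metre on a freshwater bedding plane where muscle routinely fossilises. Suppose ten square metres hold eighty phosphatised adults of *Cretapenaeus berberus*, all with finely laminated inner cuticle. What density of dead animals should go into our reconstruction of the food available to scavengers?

Both moulting and death can leave laminated cuticle in this thin-shelled species. The laminated count is therefore L = C + M, carcasses plus moults, and dividing by area A overstates carcass density by M/A.

Only carcasses contain body muscle. Since muscle routinely survives here, it offers a workable, though unproven, way to split L. Count muscle-bearing specimens as B, treat cuticle-only specimens as probable moults, and list uncertain ones separately. Some muscle may have decayed, so B ≤ C. Use B/10 per square metre as your minimum carcass density.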